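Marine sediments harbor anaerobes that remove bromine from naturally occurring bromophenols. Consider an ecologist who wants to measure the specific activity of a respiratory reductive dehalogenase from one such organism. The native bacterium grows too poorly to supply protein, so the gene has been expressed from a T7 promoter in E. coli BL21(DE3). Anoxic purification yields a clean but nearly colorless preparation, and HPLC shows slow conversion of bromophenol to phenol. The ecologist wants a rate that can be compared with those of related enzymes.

A rate per milligram counts every protein molecule, including those missing the cobalamin or two [4Fe-4S] clusters needed for catalysis. A slow, pale preparation may therefore say more about the production host than about the enzyme.

Strains engineered for iron-sulfur assembly deserve the first trial where available. Among ordinary strains, begin with DH5α and a trc promoter, which can yield considerably more activity than BL21(DE3) with no added transport genes. Then supply btuCEDFB on high-copy pRSFDuet to support B12 uptake. The absence of T7 polymerase does not make this T7 vector useless in DH5α, and leaving it out can cost about half the cobalt loading and activity.

1. Grow the doubly transformed cells aerobically in rich medium. Supplement with 1 µM hydroxocobalamin when OD600 reaches 0.4–0.6.
2. At OD600 0.8–1.0, cool the culture, purge it with nitrogen, and add iron and cysteine. Induce with 1 mM IPTG at 15 °C overnight, and perform all subsequent work without oxygen.
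3. Prepare parallel cultures of BL21(DE3) with the same plasmids and DH5α with the empty helper vector. These checks matter because the host preference has limited support and the helper's mechanism is unconfirmed.
4. Assay lysates with titanium(III) citrate, methyl viologen and bromophenol. Select the system giving the most phenol per amount of cells, regardless of band intensity. Do this before testing unfamiliar substrates or homologs, since a weak system can hide real activities.
5. Purify the enzyme and measure cobalt, iron and acid-labile sulfide. A complete molecule contains one, eight and eight, respectively.
6. Calculate occupancy as moles of cobalt per mole of enzyme, then divide specific activity by occupancy. If this quotient is similar across preparations, loading probably accounts for their different rates.

Report the measured rate, the occupancy and the corrected estimate together. Repeat the metal analysis for each homolog, because one may load almost fully while another remains mostly empty.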